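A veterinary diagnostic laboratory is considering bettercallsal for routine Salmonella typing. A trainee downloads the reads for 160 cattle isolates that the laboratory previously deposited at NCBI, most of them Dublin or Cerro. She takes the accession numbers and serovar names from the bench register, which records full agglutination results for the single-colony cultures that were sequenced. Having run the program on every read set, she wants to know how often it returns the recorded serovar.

The names in this comparison came from antisera, applied to the very cultures that were sequenced. NCBI supplied only the reads, so the trainee can compare the program directly with the register.

More work is needed when genomes are chosen or scored by a database's precomputed serovar. Such predictions may not reproduce even with the same software, and a block of questionable labels can account for most of a new tool's apparent errors. One then retypes locally and settles conflicts with antigen-gene trees and genome clustering. Here, no stored prediction selected an isolate or supplied its name, so there is nothing of that kind to audit.

She should join the two tables by accession, standardize the spelling of names, and divide the number of matching calls by the number of isolates compared. She should give this proportion overall and for each serovar, listing missing and multiple calls separately. Any mismatch receives the ordinary follow-up of checking sample identity and repeating the agglutination. The result is concordance with conventional serotyping for the serovars represented.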